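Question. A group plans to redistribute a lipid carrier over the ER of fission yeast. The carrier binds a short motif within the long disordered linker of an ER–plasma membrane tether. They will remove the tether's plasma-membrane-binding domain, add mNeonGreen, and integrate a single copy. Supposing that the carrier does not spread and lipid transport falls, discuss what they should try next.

Model answer. The design assumes that whatever remains after an alteration still works. Yet one structure can serve several purposes, and removing it produces a larger defect than the targeted purpose explains. GFP stripped of lysines to escape degradation illustrates this: it also accumulates poorly, possibly through misfolding, and makes a poor reporter.

Here the domain is removed to end attachment, but the tether's ability to present its motif might go too. Reduced transport would then be wrongly taken to show that the carrier must work at contacts.

There is a precedent in budding yeast, where Ist2 without its plasma-membrane-binding end can become misplaced and seemingly aggregated. A prenylation anchor corrects this, suggesting that its linker tolerates a free end badly. Reports conflict, and this tether could behave differently.

The group should therefore compare truncated and intact tethers with an ER marker, across several transformants. Recurrent faintness or stray foci would call for redesign. Another plasma membrane anchor would merely return the carrier to contacts. Instead, they should fuse the complete binding region to an established ER resident, trying several spacers because the approach is unproven. Success should give a nuclear ring of carrier that disappears when the motif is mutated.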